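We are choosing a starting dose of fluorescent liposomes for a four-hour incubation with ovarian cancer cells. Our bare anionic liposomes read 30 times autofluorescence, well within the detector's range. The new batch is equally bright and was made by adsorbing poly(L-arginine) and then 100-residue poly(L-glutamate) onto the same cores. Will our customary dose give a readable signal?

Fluorescence is background, A, plus a contribution proportional to associated particles. If bare liposomes read S, a coating that multiplies association by r gives A + r(S − A).

Dense end-grafted poly(L-glutamate) can shield liposomes, making r about 0.1, although other grafts, such as hyaluronan, can help in receptor-rich cells. Your chains, however, are adsorbed over a polycation, so that penalty does not apply. Here r is roughly 10, on evidence from one ovarian line, and even r = 1 leaves 30 times background. Use your customary dose alongside the bare control.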